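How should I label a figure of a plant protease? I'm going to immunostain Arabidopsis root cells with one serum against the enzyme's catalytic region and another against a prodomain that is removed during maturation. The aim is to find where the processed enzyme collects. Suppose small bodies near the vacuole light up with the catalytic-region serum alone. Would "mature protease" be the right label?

Images like that arise whenever one serum gives a detectable signal in a structure and the other does not. Loss of the prodomain can do this, but the pattern can also occur without detectable processing. In human MDA-MB-231 cells whose blots show only the precursor of the enzyme TRAP, an antiserum to all forms stains vesicles that an antiserum to the removable loop misses. It is unproven that this carries over to roots or your sera, so start with a control.

Find root cells that contain precursor but no mature band on a reducing blot. A processing-defective line is one candidate. Prepare them alongside your samples, stain with each serum, and image control and sample at matched settings. Make sure the control signal is strong enough to reveal those bodies.

When the discrepancy appears only in roots that process the enzyme, "mature protease" is a fair provisional label. When the control shows it too, or you can't obtain a control, use "bodies stained by the catalytic-region serum", however strong your sample's mature band is.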